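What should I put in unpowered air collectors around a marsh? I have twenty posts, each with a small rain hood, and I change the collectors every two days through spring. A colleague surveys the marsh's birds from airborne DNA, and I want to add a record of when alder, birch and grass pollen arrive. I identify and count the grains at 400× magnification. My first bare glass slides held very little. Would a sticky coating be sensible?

Most people would reach for a thin smear of petroleum jelly, and that is the right choice for you.

Coatings become a concern when the catch must go through DNA extraction and PCR, as your colleague's does. For airborne vertebrate DNA, greasy gauze can yield fewer species than dry cotton extracted with DNeasy Blood & Tissue, and adhesive plate seals tend to give non-specific bands. You identify grains under a microscope, so there is no extraction or amplification to disturb. Better retention simply gives you more to count.

Spread a thin, even film over a marked area of each slide, and carry the slides in a closed box. Expose them at the same height and orientation for your usual two days. Mount them in glycerine jelly containing basic fuchsin, then count along fixed transects. Divide each count by the area examined and the exposure time to get grains per square centimetre per day. Examine one unexposed coated slide per batch to check for pollen picked up during preparation.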